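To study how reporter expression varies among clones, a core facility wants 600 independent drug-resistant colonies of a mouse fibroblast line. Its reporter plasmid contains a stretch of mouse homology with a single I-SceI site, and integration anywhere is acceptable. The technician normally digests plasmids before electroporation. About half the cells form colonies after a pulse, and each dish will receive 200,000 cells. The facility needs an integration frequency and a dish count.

Of N cells plated, a fraction p can form colonies, and a fraction f of those stably acquire the marker. The resistant count is therefore C = Npf. Rearranging gives f = C/(Np), and 600 colonies require 600/(Npf) dishes.

However, f combines the DNA's survival during delivery with its chance of integrating afterward. Digestion supplies ends that help the second step but may harm the first. In human fibrosarcoma cells, delivering a circle and cleaving it internally can roughly triple f relative to pre-cutting. Linearization often helps elsewhere, so these mouse cells need their own measurement.

Prepare three samples: pre-cut plasmid, uncut plasmid, and uncut plasmid with a nuclear-localized I-SceI expression vector. Use 10 micrograms of reporter in 0.8 mL, plus about 13 micrograms of either expression vector or empty vector. Obtain p from about 500 unselected cells per sample and C from several selected densities.

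Here Np is 100,000. If f is 0.001, six dishes suffice on average, whereas a third of that frequency demands eighteen. Scale up using the measured values.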